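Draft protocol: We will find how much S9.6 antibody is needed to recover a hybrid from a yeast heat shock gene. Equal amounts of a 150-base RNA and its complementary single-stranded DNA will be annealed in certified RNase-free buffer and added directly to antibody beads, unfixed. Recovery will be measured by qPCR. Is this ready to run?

Comments: RNase contamination is the familiar worry, but the certified buffer addresses that. More interesting is the reliance on an unfixed association, since isolating a sample can shake its weaker partners loose. A yeast protein can vanish from pelleted stress granules, probably by detaching during lysis. Likewise, S9.6 can miss hybrids at freshly induced genes, probably because they collapse during DNA extraction.

That loss requires a fragile hybrid and a preparation to endure. Yours is a long duplex, with no second DNA strand to displace the RNA, and it undergoes neither extraction nor digestion. Go ahead as drafted.

1. Anneal the strands and save an input sample.
2. Incubate equal portions with increasing amounts of antibody, including beads alone.
3. Wash, elute and calculate percent input.
4. Choose the smallest amount at which recovery levels off.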